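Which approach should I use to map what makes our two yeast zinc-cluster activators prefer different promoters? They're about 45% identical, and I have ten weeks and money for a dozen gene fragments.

Use reciprocal domain swaps, concentrating on the N-terminal DNA-binding region. At 45% identity there are too many differences for point mutagenesis and too little homology for ordinary DNA shuffling. My best bet is the linker and adjoining dimerization element, because in this family they commonly set the preferred spacing and orientation of the half-sites.

Spend eight fragments on four reciprocal pairs: the zinc cluster alone, the linker alone, the linker plus coiled coil, and all three together. Place junctions at conserved residues and preserve the heptad register, using predicted structures as a guide. Keep four fragments for a second round.

Express tagged parents and chimeras from a centromeric plasmid with a moderate promoter, in a strain lacking both activators so that endogenous proteins cannot compete or heterodimerize. Test each against a lacZ reporter for each promoter, using three or four transformants, and check protein by western blot. Compare the ratio between the promoters, since a switch in preference means more than lost activity. Inducer response usually follows the rest of the protein, so test both parents' inducing conditions.

Allow three weeks for building, two for assays and four for finer swaps, leaving one spare. If preference doesn't follow the whole DNA-binding region, use the remaining fragments on the central regulatory and activation regions, where partner proteins may determine promoter choice.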